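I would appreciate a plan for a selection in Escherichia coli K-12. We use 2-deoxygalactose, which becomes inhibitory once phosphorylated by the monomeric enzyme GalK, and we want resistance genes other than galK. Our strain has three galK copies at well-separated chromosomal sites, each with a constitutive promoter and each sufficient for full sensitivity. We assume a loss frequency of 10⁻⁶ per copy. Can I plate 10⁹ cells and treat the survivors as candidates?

Yes, go ahead. Extra copies can fail to mask resistance when a drug activates an oligomer, because defective subunits from one gene can trap good subunits from the others in inactive complexes. Your enzyme is a monomer. A broken GalK molecule has no partners to trap, and either remaining gene keeps the cell sensitive.

The usual multiplication therefore applies. Independent loss of all three copies has a frequency of about (10⁻⁶)³, or 10⁻¹⁸. Multiplying by 10⁹ cells gives 10⁻⁹ expected colonies by that route. Recombination between copies can raise this figure, but galK mutants should still be far rarer than in a single-copy strain.

Grow several independent cultures so that you do not just collect siblings. Plate them on glycerol minimal medium containing 2-deoxygalactose, with a single-copy control, and take viable counts on plates without the compound. Restreak survivors to confirm resistance, then sequence their genomes alongside the starting strain. Give priority to genes hit in separate cultures, which may include sugar uptake genes, and confirm each candidate by rebuilding the mutation.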